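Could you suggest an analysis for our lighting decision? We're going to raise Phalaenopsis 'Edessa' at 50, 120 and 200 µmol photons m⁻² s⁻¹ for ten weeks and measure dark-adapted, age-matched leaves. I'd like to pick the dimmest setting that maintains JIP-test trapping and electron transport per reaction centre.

Rank the settings twice. Dim light raises estimated excitation sharing between photosystem II units, which standard fluxes ignore, and correction can overturn rankings.

Using fluorescence at 50, 100 and 300 µs, 2 ms (FJ) and maximum (Fm), calculate:

W = (F100 − F50)/(FJ − F50)
WE = 1 − [(FJ − F300)/(FJ − F50)]^(1/5)
VJ = (FJ − F50)/(Fm − F50)
C = (WE − W)/[VJ × W × (1 − WE)]

Test the fluxes with and without multiplication by each trace's 1 + C. Which version is more accurate remains unsettled, so label disagreements model-dependent and choose your lighting from the findings both support.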